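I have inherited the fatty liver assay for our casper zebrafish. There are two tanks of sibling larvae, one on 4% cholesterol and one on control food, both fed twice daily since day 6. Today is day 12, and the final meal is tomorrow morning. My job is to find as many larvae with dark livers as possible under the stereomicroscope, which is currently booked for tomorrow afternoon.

I need to move that booking. Cholesterol-fed livers become more reliably opaque over two days without food, so tomorrow I could overlook roughly a third of the responders. Waiting just 24 hours would gain me little, and richer food is no substitute.

After the day 13 meal, I will transfer both groups to food-free water and score them 48 hours later under fixed lighting. Equally fasted controls must remain clear, since starvation itself can cause steatosis. Support for this timing is modest, so I will also track a few individuals at 0, 24 and 48 hours.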